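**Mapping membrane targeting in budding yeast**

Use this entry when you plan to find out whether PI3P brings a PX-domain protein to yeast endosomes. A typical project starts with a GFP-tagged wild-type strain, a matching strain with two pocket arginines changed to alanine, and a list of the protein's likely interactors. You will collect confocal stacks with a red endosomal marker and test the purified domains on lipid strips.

The mutant changes two residues at once, and they may have different jobs. In human TKS5, R42A abolishes strip binding, yet in cancer cells overexpressing MT1-MMP it preserves association with that protease and most endosomal recruitment. R93A largely spares strip binding while eliminating association and recruitment. The double mutant fails all three tests, making lipid look like the whole explanation.

1. Build both single mutants, and run them beside wild type and the double on strips and under the microscope. This shows whether binding and targeting disappear together.
2. Co-immunoprecipitate every variant with the likely interactors, using both full-length protein and isolated domain. A variant that loses one activity and keeps the other lets you study them separately.
3. Segment endosomes and measure their GFP intensity in cells with similar amounts of protein and partner. Sorting cells into punctate and diffuse can hide a modest drop.
4. Deplete PI3P acutely and follow wild type against a vehicle control, because this tests the lipid without altering the protein. Confirm that your treatment works in yeast.
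5. If a candidate has a cytosolic tail, test its tail deletion in a strain lacking the native gene. Remaining intact partner can make a complete requirement look minor.

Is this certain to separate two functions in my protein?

No. Whether other domains divide their work as TKS5 does is an open question, and the first two steps are how you check yours. Strips are also qualitative, so any separation may be less clean on bilayers.

If a variant binds lipid but misses endosomes, search for a partner. Credit both inputs when the singles, depletion and partner disruption agree. With only the double mutant, record that targeting needs an intact domain and leave the lipid's role unresolved.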